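When you incubate an all-D peptide on intestinal mucosa, you might expect it to stay largely intact for four hours. But on ischemia-injured pig jejunum ex vivo, the D analog of larazotide, an octapeptide with free glycine ends, lasts only about twice as long as its L form. Its half-life is a little over an hour, so expect to lose most of it in four hours.

The D form loses one N-terminal glycine, both N-terminal glycines, or those two plus the C-terminal glycine. The dominant fragment also changes. The L form's main fragment lacks only the C-terminal glycine, whereas the D form's lacks one N-terminal glycine. Tracking only the counterpart of the main L fragment therefore misses the breakdown.

Glycine is achiral, so it stays the same in an all-D sequence. The brush-border enzyme aminopeptidase M is present in this tissue and trims the L form. Continued trimming of the glycine ends by such enzymes is the likely reason the D form gains so little, although uptake, adsorption or passage across injured mucosa could explain part of the loss.

The D form still aids barrier recovery at 0.1 μM, a tenth of the L form's effective dose, but gives no clear benefit at 1 or 10 μM. Its main fragment inhibits that recovery when added in hundredfold excess.

It is still right to expect bonds between D-residues to resist most mammalian peptidases. Whether the modest gain and the fragment shift extend to other sequences, capped or glycine-free ends, uninjured or human mucosa, or dosing in vivo isn't established.

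Results differ between labs, so check survival in your own system. Run both forms at equal concentration on matched tissue and in tissue-free chambers, sampling at 0, 30, 60, 120 and 240 minutes. Start with LC-MS, following the parent along with products trimmed from each end and from both ends. You can tell this is working if you can quantify each parent over time and compare any loss with the fragments that accumulate.

Let the check decide your next step. If the D form disappears without tissue, investigate adsorption or chemical instability. If it disappears only with tissue but without these fragments, investigate uptake, passage and other cleavage products. If little disappears, treat the peptide as stable for that incubation. If it falls as matching glycine-trimmed products rise, plan your incubation time around the half-life you measured, and test a dose range instead of simply adding more.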